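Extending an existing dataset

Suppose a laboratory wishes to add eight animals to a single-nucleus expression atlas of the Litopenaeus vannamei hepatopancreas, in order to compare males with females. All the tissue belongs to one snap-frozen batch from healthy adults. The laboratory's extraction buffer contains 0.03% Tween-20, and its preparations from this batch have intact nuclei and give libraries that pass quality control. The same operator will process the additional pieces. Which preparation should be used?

The choice should rest on the evidence closest to the samples. For frozen hepatopancreas of this species, a laboratory starting from nothing would do best to omit detergent, mince and pipette in cold buffer for about two minutes, and strain twice. That default reflects bench experience of Tween-20 extractions yielding nuclei too degraded to use. Because the experience comes from separate preparations, it does not show that detergent must cause damage wherever it is used.

The laboratory in this example has more direct evidence. Its own procedure, applied to the very same batch, gives intact nuclei. Its libraries also pass quality control, which matters because appearance alone cannot guarantee usable sequence data. The problem that omitting detergent is meant to avoid is therefore absent.

Changing buffers would also add a technical difference between the earlier animals and the new ones. The eight additional samples should be extracted with the existing Tween-20 protocol, kept cold, and given the customary inspection before loading, with spare tissue retained to replace any failed library.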